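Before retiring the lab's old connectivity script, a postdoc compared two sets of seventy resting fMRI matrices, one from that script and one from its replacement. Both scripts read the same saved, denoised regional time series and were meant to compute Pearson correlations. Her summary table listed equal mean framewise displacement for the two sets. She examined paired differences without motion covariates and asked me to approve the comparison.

Equal average displacement is weak reassurance when the sets come from different people or sessions, since the timing and spikiness of movement may still differ. Here each pair of matrices comes from one file. Every jerk and slow drift is identical on both sides, and denoising was finished before either script ran. A discrepancy must therefore come from the computation, and her paired comparison is the right one.

She should confirm that participant identifiers and region order line up, and that both outputs are on the same scale, either raw correlations or Fisher z values. She should then subtract old from new for every connection in every person, leaving out the diagonal, and report the mean and largest absolute differences against a tolerance chosen beforehand for the numerical precision used. Anything above that tolerance calls for a look at how the code handles missing values or rounds its output. If everything falls within it, she can record both versions and switch over.

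I approved the approach as it stood.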